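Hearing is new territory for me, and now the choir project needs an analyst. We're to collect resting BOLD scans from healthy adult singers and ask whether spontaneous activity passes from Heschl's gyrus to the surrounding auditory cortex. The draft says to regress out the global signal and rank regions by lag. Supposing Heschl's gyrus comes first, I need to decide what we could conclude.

An early BOLD signal could just mean fast-responding vessels. In healthy young adults' visual cortex, simultaneous stimulation produces lags resembling those at rest, so response timing can generate much of the pattern. Global signal regression can't be relied on to clear it. For auditory cortex, I'll assume a contribution of unknown size.

Even the visual results differ between labs, so I want a check in our singers. I'll adapt the block design, using broadband sound to drive the region as synchronously as possible for ten cycles of 6 s on and 24 s off. Task lags will be measured against the activated region's mean. I'll detrend the resting data, filter to 0.01–0.1 Hz, upsample to 0.18 s and cross-correlate with the gray matter mean over ±5.8 s, keeping peaks above r = 0.3. Then I'll center both maps within the activated region and compare pattern and size.

I'll request the sound run now and label the ranking possibly hemodynamic. If sound reproduces the order and size of the resting lags, I'll leave propagation out of our conclusions.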